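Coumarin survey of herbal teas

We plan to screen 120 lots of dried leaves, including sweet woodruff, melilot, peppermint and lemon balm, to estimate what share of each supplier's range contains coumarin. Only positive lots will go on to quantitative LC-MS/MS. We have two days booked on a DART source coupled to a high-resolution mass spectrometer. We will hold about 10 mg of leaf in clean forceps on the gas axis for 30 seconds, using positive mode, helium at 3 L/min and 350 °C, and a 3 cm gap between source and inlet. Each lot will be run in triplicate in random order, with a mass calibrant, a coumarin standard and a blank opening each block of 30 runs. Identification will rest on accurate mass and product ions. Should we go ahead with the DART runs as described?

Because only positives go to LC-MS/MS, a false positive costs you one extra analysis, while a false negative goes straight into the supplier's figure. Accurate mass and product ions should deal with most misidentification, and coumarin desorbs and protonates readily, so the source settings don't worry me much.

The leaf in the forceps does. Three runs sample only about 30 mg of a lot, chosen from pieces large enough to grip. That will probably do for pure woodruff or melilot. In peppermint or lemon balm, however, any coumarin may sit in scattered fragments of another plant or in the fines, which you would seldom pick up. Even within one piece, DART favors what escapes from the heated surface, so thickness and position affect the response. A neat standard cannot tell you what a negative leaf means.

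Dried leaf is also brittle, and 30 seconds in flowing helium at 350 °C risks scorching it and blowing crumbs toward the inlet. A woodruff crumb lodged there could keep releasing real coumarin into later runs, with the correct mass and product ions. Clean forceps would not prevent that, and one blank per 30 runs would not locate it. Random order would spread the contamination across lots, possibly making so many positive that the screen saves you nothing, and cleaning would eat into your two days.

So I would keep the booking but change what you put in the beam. Can the solids be held back without giving up the speed of running dry leaf? Coumarin leaves the sample as a vapor, while the trouble comes from crumbs, so a porous wrapper should separate them. Filter paper is cheap enough to use once, would retain dust that an open mesh lets through, and should shield the leaf from some of the direct heat. It also eases the sampling problem, because you can take each portion from well mixed material, fines included, without having to grip it.

Fold a paper disc in half twice to make a cone, place 10 mg of leaf at the tip and clamp it shut without glue. Mount every tip at the same position on the gas axis and run it for your planned 30 seconds. Run empty cones first and after strong lots to reveal background or carryover. Since the wrapper may weaken the signal, set your positive cutoff with enclosed peppermint spiked at the lowest level you want to count. With that change, I would go ahead.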